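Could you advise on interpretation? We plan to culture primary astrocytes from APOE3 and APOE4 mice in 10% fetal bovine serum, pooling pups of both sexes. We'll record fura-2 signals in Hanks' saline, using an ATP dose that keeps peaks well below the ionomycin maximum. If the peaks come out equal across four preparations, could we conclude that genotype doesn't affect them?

Dye saturation is the usual worry with equal peaks, but your headroom below ionomycin covers that. I'd look at the change of environment just before recording. Cells answer such changes quickly, and the answer gets recorded as their ordinary behaviour. In cotton seedlings, for instance, the bacteria used to deliver a reporter gene also switch on wound genes, which can confuse a study of normal regulation.

Your disturbance is leaving serum. If it boosts the quieter genotype, you would report no difference where one exists.

In immortalized APOE3 astrocytes, 2-5 minutes of withdrawal raises peaks to APOE4 levels and hides a roughly 2.5-fold difference, probably because lipoproteins are lost. That rests on one pair of lines, so for primary cells it's a suspicion. Record one set with 10% serum in the washes, bath and ATP, and another after five minutes without it. Return a third to serum for five minutes. Culture the sexes separately, since the genotype effect may depend on sex. If withdrawal is masking a difference, the gap should close in saline and reopen in serum.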